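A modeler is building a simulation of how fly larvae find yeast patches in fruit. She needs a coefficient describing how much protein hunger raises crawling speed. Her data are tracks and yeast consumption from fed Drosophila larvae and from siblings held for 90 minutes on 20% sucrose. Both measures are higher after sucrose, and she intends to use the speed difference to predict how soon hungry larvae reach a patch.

The treatment contains 200/342 = 0.58 mol/L sucrose, enough to extract water and roughly double drinking. Assuming effects add:

Sucrose speed − fed speed = water effect + remainder.

Yeast consumption determines neither term. Fifteen minutes on plain water relieves thirst without supplying protein, so track that additional group:

Watered speed − fed speed ≈ remainder.

Expect approximately zero, because water restores near-normal crawling. The original difference would therefore build thirst into the protein coefficient and every predicted arrival time. Treat only the remainder as possibly nutritional, and give appetite its own rescue test before modeling it.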